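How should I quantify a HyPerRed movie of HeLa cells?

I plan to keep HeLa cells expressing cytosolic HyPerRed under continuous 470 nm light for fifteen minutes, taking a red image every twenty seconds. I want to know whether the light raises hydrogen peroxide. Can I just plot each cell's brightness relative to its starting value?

Best answer: That could mislead you. In budding yeast under continuous blue light, HyPerRed holds steady for a couple of minutes and then dims while peroxide rises, probably because bleaching outweighs brightening. This isn't established for HeLa, so put separate cells expressing the peroxide-insensitive C199S variant through your whole protocol. If they drift much less than your expected signal throughout, keep your plot. Otherwise, normalize every cell to its pre-light value, divide sensor values by the normalized C199S mean at matching time and intensity, and read ratios above 1 as increased peroxide.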